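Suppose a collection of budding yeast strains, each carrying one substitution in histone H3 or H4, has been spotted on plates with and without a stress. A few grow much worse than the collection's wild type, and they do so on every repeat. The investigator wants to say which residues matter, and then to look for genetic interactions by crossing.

Start from what produces a spot. The observed difference combines the substitution's effect, the effects of anything else that changed in the stock, and assay noise. Repeats reduce only the noise. Secondary mutations and genome doubling accompany every sample from that tube, so even a strong phenotype may vanish or worsen in a remade strain.

It follows that you must keep the allele and replace everything else. Integrate its cassette at one H3-H4 locus of a fresh haploid, verify by flanking PCR and sequencing, and cross in the deletion of the second locus. Make the wild type the same way. Because construction can introduce its own changes, check ploidy, freeze promptly, and assay several independent isolates with and without stress. A phenotype that recurs and segregates with the allele belongs to the substitution.

Crosses add another consequence. A diploidized stock still mates, yielding a triploid whose spores often die whatever alleles they inherit. Hence, before any cross, compare the stock with haploid and diploid standards by flow cytometry, and rebuild it if it has doubled.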